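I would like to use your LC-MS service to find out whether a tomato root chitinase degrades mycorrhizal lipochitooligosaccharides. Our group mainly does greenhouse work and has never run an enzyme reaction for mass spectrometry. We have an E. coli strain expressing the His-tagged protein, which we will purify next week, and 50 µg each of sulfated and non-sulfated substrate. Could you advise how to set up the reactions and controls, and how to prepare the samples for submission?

I would incubate each substrate separately with purified enzyme and look for loss of intact LCO alongside the appearance of shorter acylated fragments.

Try two conditions, since routine handling and acidic buffer may hide LCO cleavage. Purify at pH 7.5, provided that is well away from the protein's isoelectric point. Exchange half into 20 mM ammonium acetate, pH 5.5, which is volatile. Immediately mix the rest with an equal volume of glycerol, adjust to pH 7 and assay it fresh, diluted at least fiftyfold into 25 mM potassium phosphate, pH 7. Avoid detergents.

Dissolve each LCO to 1 mM in DMSO, roughly 40 µL per vial. Set up triplicate 50 µL reactions containing 10 µM LCO and up to 0.5 µg enzyme in low-binding tubes. Each uses under 1 µg of substrate. Incubate at 30 °C, stopping separate tubes at zero, one hour and overnight.

Include substrate without enzyme, enzyme without substrate, boiled enzyme and, ideally, an empty-vector preparation purified alongside yours. Also test chitohexaose or a fluorogenic chitin substrate to confirm that the enzyme is active, though this cannot validate a negative LCO result.

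Stop with an equal volume of cold LC-MS grade acetonitrile, spin at 16,000 g for ten minutes and transfer the supernatant to glass vials with inserts. Avoid filters, which can bind LCOs. Store at −20 °C and send cold, with untreated standards, expected masses and the buffer composition, so phosphate and glycerol can be diverted to waste. Flag the sulfated samples, since they usually run best in negative mode.

Submit the standards and one overnight reaction per condition with its no-enzyme control first, so detection can be checked before you commit the full set.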